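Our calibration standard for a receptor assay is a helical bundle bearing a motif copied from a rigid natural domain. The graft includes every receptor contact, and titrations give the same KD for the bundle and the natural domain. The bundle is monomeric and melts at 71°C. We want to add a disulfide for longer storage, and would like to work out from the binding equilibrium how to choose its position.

Suppose a fraction f of unbound protein P has the binding shape. Then intrinsic KD = f[P][R]/[PR], where R is the receptor. A titration counts all of P, so apparent KD = intrinsic KD/f. Correcting the shape therefore offers at most a 1/f gain.

When splayed helices make f small, even a distant crosslink can tighten binding over tenfold. Here, the bundle already matches the rigid natural domain, suggesting that f is near one. Choose a geometrically suitable pair that spares the motif, select by storage stability, and confirm binding routinely.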